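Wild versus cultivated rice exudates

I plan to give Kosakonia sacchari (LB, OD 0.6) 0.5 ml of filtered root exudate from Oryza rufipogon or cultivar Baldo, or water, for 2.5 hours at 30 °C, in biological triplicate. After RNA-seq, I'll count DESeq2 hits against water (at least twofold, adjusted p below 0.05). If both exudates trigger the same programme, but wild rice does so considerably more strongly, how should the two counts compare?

My first question is whether the twofold cutoff could decide the ranking. Suppose, as a rough illustration, that wild rice doubles each log2 change. Genes shifting by 0.3, 0.7 and 1.2 with Baldo would shift by 0.6, 1.4 and 2.4, so one passes for Baldo and two for wild rice. Moving the cutoff changes the ratio, but doesn't reverse the order. With similar variance and the same water control, larger changes also reach significance more easily.

Could anything run out? At a doubling time of roughly 30 to 60 minutes, cultures starting at OD 0.6 may be slowing by 2.5 hours, and some exudate compounds may be consumed. Bacterial transcripts turn over in minutes, so early responses could fade, while the strongest could saturate. That might narrow the gap, but closing it would require nearly equal responses at harvest, contrary to the supposition, or almost every gene falling on the same side of the cutoff in both treatments.

I therefore expect clearly more hits with O. rufipogon, possibly several times more, with Baldo's hits largely a subset. Many apparently wild-specific genes should move in the same direction with Baldo, just below the threshold.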